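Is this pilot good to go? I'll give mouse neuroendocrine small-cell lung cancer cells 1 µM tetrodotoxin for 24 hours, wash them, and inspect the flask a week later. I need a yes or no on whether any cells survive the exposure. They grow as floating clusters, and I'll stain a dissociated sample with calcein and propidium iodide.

Best answer: People often worry about mistaking dead clumps for living ones, but your stains distinguish them. The week's delay is more interesting, since recovery can hide an early effect. Roots on rapamycin can regain speed within days, possibly as the drug precipitates, making a late measurement misleading.

Your cells may well overshoot, too. Tetrodotoxin washout increases their colony formation, probably through rebound firing, which spoils any attempt to infer a need for firing from the amount of growth.

But you are asking only whether anything survives. Rebound cannot revive a dead cell, and every live cell on day seven must be a survivor or descend from one. Go ahead as written, and score the answer as yes if you find calcein-positive cells that exclude propidium iodide.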